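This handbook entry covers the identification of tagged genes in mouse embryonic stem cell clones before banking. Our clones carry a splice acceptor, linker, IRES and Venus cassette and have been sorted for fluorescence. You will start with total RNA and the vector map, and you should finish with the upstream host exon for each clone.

Most people would prime beside the designed acceptor, but cryptic splicing can remove that region and the IRES while cells stay fluorescent.

1. Place antisense 5' RACE primers within Venus, which every productive message retains. Try coding positions 200–300 for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR.
2. Sequence small bands too, because bypass shortens products.
3. Read backward from Venus to where vector sequence ends, since this reveals the acceptor actually used.

This precaution is extrapolated from limited evidence, so record each clone's junction.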